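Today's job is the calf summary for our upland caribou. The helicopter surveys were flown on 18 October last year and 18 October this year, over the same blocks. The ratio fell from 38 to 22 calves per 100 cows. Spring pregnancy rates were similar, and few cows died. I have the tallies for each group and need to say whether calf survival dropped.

Could timing be behind this? It matters when one survey falls later in autumn, because observed ratios can climb, perhaps as mothers rejoin easily seen groups. Both of ours were on 18 October, so there is no date difference to adjust for. I'll compare the ratios directly, bootstrapping groups within each year to get an interval for the drop of 16. If that interval excludes zero, I'll report evidence of poorer calf survival, with the usual note that grouping can vary between years.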